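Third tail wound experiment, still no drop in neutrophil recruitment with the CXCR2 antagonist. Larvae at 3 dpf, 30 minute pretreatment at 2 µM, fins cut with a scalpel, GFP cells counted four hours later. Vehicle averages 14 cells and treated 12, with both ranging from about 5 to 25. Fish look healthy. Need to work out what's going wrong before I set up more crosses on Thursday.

My best bet is too little drug exposure, with enough wound variation to hide a partial effect. With counts from 5 to 25, 14 versus 12 can't distinguish no effect from modest inhibition.

Make fresh stock and try 2, 5 and 10 µM, pretreating for one to two hours and dropping any toxic dose. Keep the drug present during cutting and recovery, including in the tricaine, since a reversible antagonist can wash out.

Next, tighten the wounds. Cut just beyond the notochord tip without nicking it, change blades often, and count blind within a fixed distance of the edge, say 150 µm. Use 25 to 30 larvae per group, excluding those with few neutrophils before assigning treatment.

Timing or biology could also explain it. By four hours, counts reflect both arrival and departure, and zebrafish Cxcr2 also helps neutrophils leave wounds, while Cxcr1 and other signals can still bring them in. Count at one and two hours as well.

If you have spare larvae before Thursday, run vehicle, your highest tolerated dose and a positive control such as DPI, which blocks the wound peroxide signal, and count at one hour. If DPI fails too, fix the assay first. If only DPI works, try another antagonist or cxcr2 crispants. Normal recruitment in well-edited crispants would suggest that this wound doesn't need Cxcr2.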